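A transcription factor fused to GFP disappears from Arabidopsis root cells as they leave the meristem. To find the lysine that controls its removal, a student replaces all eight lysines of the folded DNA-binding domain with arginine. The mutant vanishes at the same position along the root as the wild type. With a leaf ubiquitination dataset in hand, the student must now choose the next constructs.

The DNA-binding domain remains a candidate. One substitution can stabilize a protein while additional substitutions cancel the effect, possibly by disturbing the fold, so the block mutant still disappears on time. How often this happens is unknown. Rank the lysines using the leaf data, then mutate the best singly and as one small set, changing as few as possible within the domain. Compare each mutant's brightness with wild type in the meristem, before removal begins. A dim start makes disappearance especially uninformative, although normal brightness does not clear the domain.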